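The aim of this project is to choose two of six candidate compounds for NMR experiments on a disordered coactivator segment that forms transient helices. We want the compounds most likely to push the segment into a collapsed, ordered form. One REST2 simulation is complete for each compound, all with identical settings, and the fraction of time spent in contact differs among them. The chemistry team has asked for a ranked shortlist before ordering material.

**Reference.** Before ranking, we will simulate the segment without ligand (apo), keeping the force field, box, temperature ladder and duration. Each compound's own unbound frames are an unsafe baseline. They can be inflated by roughly 1 Å in radius of gyration (Rg) despite apparent convergence, so a ranking could reward baseline errors.

**Size.** Bound frames will be unscaled-replica frames with heavy-atom contacts within 6 Å. We will tabulate bound minus apo Rg, with blocking errors added in quadrature. Because the baseline offset is poorly characterised, we will also tabulate unbound minus apo for every compound.

**Ranking.** We will map Rg against Sα, the smooth count of helical six-residue windows. The target state will have Sα above a threshold just past the main apo minimum and Rg within the compact basin. Compounds will be ranked by that state's bound population minus its apo population. Unchanged mean Rg will not exclude a candidate, because this population can rise regardless.

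**Decision.** Differences within error, or reversed by shifting either threshold, will count as ties. The shortlist remains a single-force-field prediction until tested.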